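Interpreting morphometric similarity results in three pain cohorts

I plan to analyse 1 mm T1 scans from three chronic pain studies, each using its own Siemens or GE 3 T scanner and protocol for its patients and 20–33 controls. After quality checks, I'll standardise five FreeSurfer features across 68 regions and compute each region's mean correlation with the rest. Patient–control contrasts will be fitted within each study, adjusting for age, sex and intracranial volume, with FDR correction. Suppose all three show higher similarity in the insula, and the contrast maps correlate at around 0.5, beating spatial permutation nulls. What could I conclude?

Morphometric similarity describes how closely a region's structural profile resembles those of other regions in the same brain. Standardising each feature across regions removes overall offsets and scale differences, although scanners and protocols can still leave regional biases. Could those make your maps incomparable? Patients and controls share a scanner and protocol within each study, so such biases largely cancel in each contrast. What remains would tend to weaken agreement between studies, and would hardly generate the same patient–control difference three times. Correlations around 0.5 that beat spatial nulls show that a shared pattern survives those differences and exceeds what smoothness alone would give.

You could conclude that chronic pain is associated with a reproducible pattern of altered cortical morphometric similarity across these three cohorts, including higher similarity in the insula. This means the insula's structural profile is, on average, more like the rest of the cortex in patients than in controls. The agreement is moderate, leaving room for cohort-specific effects, and the association does not establish stronger axonal connections or whether the changes precede the pain.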